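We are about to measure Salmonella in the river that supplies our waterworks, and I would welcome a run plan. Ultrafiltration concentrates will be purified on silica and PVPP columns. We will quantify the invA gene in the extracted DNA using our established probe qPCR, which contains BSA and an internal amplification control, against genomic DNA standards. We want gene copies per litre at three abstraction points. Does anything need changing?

Your usual mix is the right one to use. The case for changing it arises when norovirus RNA is measured by one-step RT-qPCR. There, T4 gene 32 protein lowers Ct by several cycles in at least one purified source water concentrate, and BSA alone does little. Even that result varies among labs, so anyone running such an assay should compare spiked extract with and without 25 ng/µL before keeping it.

You are amplifying DNA, with no reverse transcription. The gain is missing in at least some DNA assays, and the norovirus result gives you no reason to rework an established one. Proceed as follows.

1. Record the volume of river water filtered, the concentrate volume, the portion extracted and the elution volume. Take a blank through the whole process.
2. Prepare a tenfold series of genomic DNA standards covering the expected range. Use the same master mix, with its usual BSA, for standards and samples.
3. Run samples and standards in triplicate, with the process blank and no-template controls on the plate. Confirm that the blanks are negative and the curve meets your normal acceptance limits.
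4. Compare each extract's internal control with the same control in clean water. If it falls outside your established limit, dilute or repurify that extract and repeat it.
5. Read copies per reaction from the curve. Multiply by any dilution factor and by elution volume divided by template volume. Then multiply by total concentrate volume divided by the volume extracted, and divide by the litres filtered.
6. Report your usual recovery control beside each value, and give non-detects as below the detection limit for that sample's volume. Describe the results as gene copies, since DNA can come from dead cells too.

Go ahead at all three abstraction points with the assay as it stands.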